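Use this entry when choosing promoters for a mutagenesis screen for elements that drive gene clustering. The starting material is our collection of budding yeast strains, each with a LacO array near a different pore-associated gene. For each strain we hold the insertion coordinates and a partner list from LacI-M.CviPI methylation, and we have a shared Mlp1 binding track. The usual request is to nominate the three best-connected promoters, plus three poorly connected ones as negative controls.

1. Annotate every array with its distance to the closest Mlp1 peak, looking left and right. Sorting by raw partner number can end up ranking insertion positions, whose effect can exceed tenfold.
2. Mark low counts from arrays within about 3 kb as unresolved. Tethering probably limits what these arrays can reach, so an apparent negative control could be a hub. Good local methylation does not clear them, because it persists when distant contacts are missed.
3. Remake candidates lying under 6 kb with the array at 7–9 kb. Detection climbs steeply around 6 kb, and there is no calibrated factor for correcting the old counts.
4. Remeasure with the same array length, induction and thresholds, using a strain without an array as the baseline. This keeps technical differences out of the ranking.
5. Nominate promoters only among strains with similar offsets, ranking by partners past 30 kb or on different chromosomes. Record the offset so that others can audit the choice.
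6. Check finalists with a second offset insertion, since evidence for this window is limited and neighboring chromatin may contribute.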